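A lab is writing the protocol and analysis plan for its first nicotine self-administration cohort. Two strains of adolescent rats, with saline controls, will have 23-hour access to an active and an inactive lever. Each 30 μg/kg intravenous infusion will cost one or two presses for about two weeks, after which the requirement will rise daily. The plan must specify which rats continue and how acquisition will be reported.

**1. How does a rat's acquisition score come about?**

It combines intake and lever preference at a chosen time. Some adolescent rats take considerable nicotine without reliably preferring the active lever, then discriminate as the requirement rises. Dropping them shapes strain comparisons and limits demand estimates to early discriminators.

**2. What should the protocol say?**

Over the latest three consecutive sessions, require an average active-to-inactive ratio of at least 2:1 and mean infusions above the upper 95% confidence limit of the corresponding saline mean. Advance passers and high-intake rats failing only discrimination. Count the latter as late acquirers if they reach 2:1 during escalation, and include their demand data. Report the strain gap under both counts, alongside every rat's intake.

**3. Is that sure to give the right count?**

It reliably shows whether counting late discriminators changes your gap. The later count need not be truer, since retesting failures can only add passes. The saline limit is just a starting point for defining high intake, so write your cutoff and escalation scoring window into the protocol before surgery.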